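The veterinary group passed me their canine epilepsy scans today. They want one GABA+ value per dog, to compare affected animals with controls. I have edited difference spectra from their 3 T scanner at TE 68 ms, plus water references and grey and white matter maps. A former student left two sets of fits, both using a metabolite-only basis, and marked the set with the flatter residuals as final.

I need to know where the macromolecule signal went, since nothing models it. Those flat residuals could mean GABA has fattened to take in both that and the unrelated 3.2 ppm bump, muddying differences between dogs. I'll plot the average GABA curves and favour the set that stays off 3.2 ppm without a rising baseline, however untidy its residual. Then I'll see whether either set's water-referenced values, uncorrected for tissue, follow grey matter fraction clearly less well, as GABA should increase with it. This reasoning comes from human scans, so the dogs' own plots must bear it out.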